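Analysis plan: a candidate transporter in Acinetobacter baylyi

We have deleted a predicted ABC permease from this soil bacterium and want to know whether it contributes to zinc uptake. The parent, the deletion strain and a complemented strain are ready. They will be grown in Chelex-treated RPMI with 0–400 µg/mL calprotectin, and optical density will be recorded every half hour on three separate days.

The primary comparison will use wells containing 25 µM MnCl₂ and no added zinc, with calcium, magnesium and iron restored. Calprotectin withholds manganese as well as zinc. If both were scarce, the parent would stall despite its intact permease, and a real defect could vanish.

Manganese must exceed binding capacity throughout the series. Capacity in µM is the dose in µg/mL divided by 24, or about 17 µM at our top dose.

Control series will receive neither metal, 25 µM zinc, or both metals. After inspecting raw curves, we will divide each 11-hour density by that of the same strain and medium without calprotectin. IC50 values will be reported only for converged fits.

We will infer a role in zinc uptake if the deletion strain trails its parent with manganese alone and recovers with zinc and with complementation. Zinc rescue alone will not suffice, since excess zinc also occupies calprotectin's manganese site. Confirmation will use 10–25 µM TPEN in rich medium.

Because results differ among laboratories, a pilot will check manganese tolerance, doses and timing.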